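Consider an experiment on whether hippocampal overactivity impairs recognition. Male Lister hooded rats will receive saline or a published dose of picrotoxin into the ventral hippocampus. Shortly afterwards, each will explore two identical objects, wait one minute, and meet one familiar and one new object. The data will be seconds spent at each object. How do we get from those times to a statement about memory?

Start from the score, D = (novel − familiar)/(novel + familiar). A high D requires a rat to sample the objects, retain something about them, and respond to novelty. Failure at any step lowers it.

Now add the drug. In these rats, a nominally subconvulsive 100–150 ng per side reduces sampling and can cause wet dog shakes in most animals, with occasional seizures, even without aversive stress. Signs emerge 5–30 minutes after infusion, during the task. A low D could therefore reflect poor sampling, seizure-related activity or impaired recognition.

The method follows from removing the first two. Since laboratories get different results, pilot against saline, recording signs for 30 minutes, sample exploration, line crossings and D. If signs or poor sampling appear, try less drug and matched sampling time, then retest. A deficit surviving without signs, poor sampling or hyperactivity is probably real.

The brief delay does not remove the hippocampus from this reasoning: dorsal muscimol impairs preference at one minute, so add that condition if hippocampal dependence matters. While confounds remain, name them and call the result reduced novelty preference.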